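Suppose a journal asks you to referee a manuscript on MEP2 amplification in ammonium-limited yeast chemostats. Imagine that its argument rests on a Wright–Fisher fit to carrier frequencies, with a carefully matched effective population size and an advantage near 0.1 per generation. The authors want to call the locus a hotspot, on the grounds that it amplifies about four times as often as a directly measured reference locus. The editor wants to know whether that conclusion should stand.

Look at the size of the claim. Given a simulated chemostat sweep of this strength, Wright–Fisher inflates the formation rate three- to fivefold, and its credible region excludes the true value. Matching effective population size does not rescue it. So the entire hotspot might be a product of the analysis, even with s estimated correctly.

What do you request? Ask for a model containing ancestral cells, MEP2 variants and other beneficial mutants. Each divides at g = rS/(S + k), with maximum rate r and half-saturation constant k, and washes out at the dilution rate D. Ammonium, S, changes at D(S₀ − S) − Σxg/Y, where S₀ is the feed, x is each density and Y is yield. The authors should sample divisions, washouts and mutations as Poisson counts in small time steps, then refit by simulation-based inference. A direct measurement at MEP2 would free the comparison from either model.

Your recommendation is major revision: accept the fitness estimate, and require the refit before the word "hotspot" appears.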